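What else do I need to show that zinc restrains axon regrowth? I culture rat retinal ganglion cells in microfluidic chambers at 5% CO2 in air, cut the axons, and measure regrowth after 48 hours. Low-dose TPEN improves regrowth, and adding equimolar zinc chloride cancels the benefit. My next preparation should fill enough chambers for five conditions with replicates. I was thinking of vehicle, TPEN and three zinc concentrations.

Replace the zinc series with a copper test. Use vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I), all from the same preparation. PSP-2 crosses membranes and is selective for Cu(I). An impermeant chelator such as bathocuproine disulfonate is not equivalent.

The reason is that TPEN binds copper more strongly than zinc, with log stability constants of 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Cellular Cu(I) looks too tightly held to be taken, but oxygen converts whatever TPEN captures to Cu(II), pulling the exchange forward. Added zinc occupies TPEN and leaves slowly, stopping copper removal as well. Your benefit would vanish whichever metal restrained growth.

Work in this order:

1. Run a viability pilot over the full 48 hours. Start TPEN below 1 µM, titrate PSP-2 separately, and include the copper-loaded complex. Doses tolerated briefly by fibroblasts may kill neurons.
2. Run the four main conditions together. Give the fifth slot to another PSP-2 dose or to zinc-loaded TPEN, remembering that the latter tests only the need for unoccupied chelator.
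3. If you can spare the cells, measure copper, zinc, iron and manganese by ICP-MS in sister cultures. The oxygen dependence is known from buffer chemistry, so this is your check on what happens in these neurons.
4. Compare the arms. If PSP-2 improves regrowth and copper loading removes the benefit, copper is implicated and you can't assign the TPEN effect to zinc. That doesn't exclude a zinc contribution or every off-target action. If only TPEN helps and PSP-2 demonstrably lowered copper, zinc is more plausible, though manganese and iron remain candidates. If loaded chelators still help, suspect a mechanism other than metal removal.
5. Before claiming zinc, support it independently with zinc imaging or by manipulating a zinc transporter.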